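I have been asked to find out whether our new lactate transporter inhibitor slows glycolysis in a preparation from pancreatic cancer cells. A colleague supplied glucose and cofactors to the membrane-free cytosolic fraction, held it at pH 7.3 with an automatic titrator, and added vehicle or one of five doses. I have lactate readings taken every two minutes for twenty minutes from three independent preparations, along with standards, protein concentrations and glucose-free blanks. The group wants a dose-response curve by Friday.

My first thought is whether lactate output means what it seems to mean. In intact cells, efflux equals permeability times the difference in [H⁺][lactate] across the membrane. Partial inhibition lets lactate build up inside, which can push output back towards normal. The drug or an acidifying medium can also lower intracellular pH, slowing glycolysis in a way that resembles an export limit. With cells, I would need to compare sustained output with measured permeability while tracking intracellular pH.

But this fraction has no membranes. Lactate appears directly in the solution being sampled, so there is no export step and no compartment in which a gradient could build. The titrator fixes the pH that the enzymes experience. An ordinary comparison of rates will answer the question, and I will do it as follows.

1. I will convert readings to concentrations with the standards, check that the compound does not disturb the lactate assay, and correct for any appreciable dilution by titrant.
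2. I will fit lactate against time over the early, linear part of each run.
3. I will subtract the slope of the glucose-free blank and divide by protein concentration.
4. I will express each rate relative to the vehicle rate from the same preparation, so that percentage inhibition is 100 × (1 − treated rate/vehicle rate).
5. I will plot inhibition against log dose, treating the three preparations as my replicates. I will fit a half-maximal concentration only if the doses span enough of the response.

A lower slope will mean that the compound slows the soluble machinery that turns glucose into lactate. A flat curve will mean that it has no detectable effect there at these doses.

My report will apply to the extract. Responses of intact cells vary between lines and labs, so anyone extending it to a culture should check that culture. For Friday, the data I have are enough.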